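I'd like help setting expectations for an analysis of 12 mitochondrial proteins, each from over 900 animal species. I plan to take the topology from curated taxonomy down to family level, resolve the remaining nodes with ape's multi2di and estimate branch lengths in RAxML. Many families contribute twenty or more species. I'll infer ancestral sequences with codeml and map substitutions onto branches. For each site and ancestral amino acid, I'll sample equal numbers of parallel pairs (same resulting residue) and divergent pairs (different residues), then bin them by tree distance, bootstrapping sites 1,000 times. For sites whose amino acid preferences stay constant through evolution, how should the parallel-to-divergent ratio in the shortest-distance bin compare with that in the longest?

The step that matters is multi2di, which resolves polytomies at random without consulting the sequences. With twenty or more species in a family, most of the resulting groupings will be wrong, and estimating branch lengths in RAxML won't repair them.

A substitution inherited by one true clade will then appear in species scattered across the family, and codeml will often reconstruct it as several independent changes to the same residue. These false pairs are parallel and close together, so they concentrate in your shortest bin. One change split into five creates ten such pairs, and this can happen in many families. Equal sampling per site only fixes the overall totals, while bootstrapping sites reuses the same wrong tree.

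With constant preferences and a correct tree, the ratio should be roughly flat. With your pipeline, expect it to be higher in the shortest bin than in the longest, mimicking changing preferences. Infer the within-family topology from the sequences and discount poorly supported branches, or exclude within-family substitutions. Then check the baseline by running constant-preference simulations through the whole pipeline.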